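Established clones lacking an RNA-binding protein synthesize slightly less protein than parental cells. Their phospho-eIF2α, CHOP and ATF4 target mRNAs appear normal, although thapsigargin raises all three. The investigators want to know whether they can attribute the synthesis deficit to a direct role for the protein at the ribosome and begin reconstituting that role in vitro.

A quick attribution would wrongly treat the integrated stress response as excluded. Each marker reflects activation, reduced by any adaptation, plus noise. Thapsigargin clears that noise easily, while weak, lasting activation may not.

Activation makes initiator complexes scarcer, so more ribosomes bypass ATF4's inhibitory upstream open reading frame. Put a red protein behind both ATF4 upstream frames, and express GFP from another copy of the same promoter. With promoter activity P, global translation T and ATF4-specific efficiency A, approximately:

red ∝ P × T × A, and GFP ∝ P × T.

Per-cell red/GFP therefore tracks A. Dividing again cancels daily instrument differences:

R = sample median ratio / same-day vehicle-treated parental median ratio.

Measure at least 5,000 cells per sample by flow cytometry on four days. Cancellation is imperfect, so inspect both colors. No validated cutoff exists. Infer activation when R repeatedly exceeds 1 across clones and falls with both ISRIB and re-expression.

Then remeasure synthesis under ISRIB in all lines. Any part of the deficit that closes points to an indirect effect.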